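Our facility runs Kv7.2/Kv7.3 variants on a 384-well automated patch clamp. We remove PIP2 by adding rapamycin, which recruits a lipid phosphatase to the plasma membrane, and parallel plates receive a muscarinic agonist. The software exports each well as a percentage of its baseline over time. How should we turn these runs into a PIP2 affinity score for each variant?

The usual first move is to score the slowest-fading wells as the tightest binders. That can invert the order, since sluggish lipid exchange could shield a variant with a high PIP2 requirement on both plates.

Export raw currents and capacitances instead, and add matched wells coexpressing PIP5K to boost PIP2. At saturating voltage, score mean density with PIP5K over mean density without. A score above wild type's, with weak baseline current, complete rescue and normal surface expression, suggests lower apparent affinity. Log time courses separately. Precedent is slim, so verify hits with excised-patch diC8-PIP2 titrations.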